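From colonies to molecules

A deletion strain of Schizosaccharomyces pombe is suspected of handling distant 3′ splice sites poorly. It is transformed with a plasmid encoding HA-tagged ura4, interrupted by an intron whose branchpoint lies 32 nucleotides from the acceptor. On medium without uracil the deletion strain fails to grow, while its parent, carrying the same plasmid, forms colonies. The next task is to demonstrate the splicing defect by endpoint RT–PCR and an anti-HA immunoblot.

Each assay needs a reporter matched to its own working range. Plates discriminate near the small amount of Ura4 that sustains growth, whereas gels and blots need considerably more product. Reusing the 32-nucleotide construct may therefore show mostly unspliced RNA and little protein in both strains.

Construct a series with spacings of, for example, 12, 17, 22 and 32 nucleotides. Introduce no closer acceptor, because it would be used preferentially, and avoid spacings near 6 nucleotides, which also splice badly. Examine every construct in both strains by all three assays. Add 5-fluoroorotic acid plates, which can expose mild defects.

For growth, use a weak construct that supports only the parent. For RNA and protein, use an intermediate construct with plentiful product in the parent and an evident loss in the deletion, although both may grow without uracil. Include the efficient construct as a detection control, and display the series together.

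Useful spacings vary between introns, so measured output must decide. If the parent already gives clear bands at 32 nucleotides, that construct can serve throughout.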